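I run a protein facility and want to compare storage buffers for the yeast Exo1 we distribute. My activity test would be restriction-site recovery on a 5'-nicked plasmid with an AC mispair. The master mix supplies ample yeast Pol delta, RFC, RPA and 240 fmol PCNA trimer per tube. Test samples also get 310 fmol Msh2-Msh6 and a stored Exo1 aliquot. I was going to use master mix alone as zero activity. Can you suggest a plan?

Define zero activity with a tube containing master mix plus Msh2-Msh6 and no Exo1. Master mix alone lets Pol delta restore the site by strand displacement. Msh2-Msh6 suppresses that route through PCNA interaction, with no need to bind the mispair, and your ratio of 310/240, about 1.3, could nearly eliminate it. Your proposed blank could therefore make working Exo1 look dead, or even give negative activity.

Begin with master mix alone, with Msh2-Msh6, with fresh Exo1, and with both, trying about 1 fmol Exo1. Expect the signal to collapse with Msh2-Msh6 and return with both proteins. That expectation comes from a CC mispair, so titrate Msh2-Msh6 on your AC plasmid. Check that additional PCNA brings product back to the suppressed tube.

Then hold the ratio fixed and score each stored aliquot by its gain over the new blank, relative to the gain with fresh enzyme. Record mature product separately from total cut DNA. Real repair yields two correctly sized fragments, while displacement leaves a flap that makes one of them lag.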